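# A lncRNA knockout can give the phenotype yet fail as a reporter

When you replace a long non-coding RNA gene with a reporter, the allele can work as a knockout yet fail to report expression. At mouse Hotair, a near-complete 2.3 kb lacZ replacement starting in exon 1 fails as a reporter, although it leaves the upstream sequence in place. A 0.43 kb replacement starting in exon 2 stains the embryonic tail bud and genital tubercle, where Hotair RNA is expressed. Both give the same tail vertebra phenotype. Predicting staining from the gene's known expression, or trusting a reporter because the phenotype appears, can therefore mislead you.

## Why the alleles might differ

The designs differ as a package: deletion size, retention of intron 1, the lacZ junction and the cassette's distance from the promoter. One possible explanation is that the larger deletion removes regulatory or splicing elements. Another is a fault peculiar to that construct or line, such as a poorly translated junction.

## What to do

1. For a Hotair reporter, copy the whole working design, replacing 0.43 kb from exon 2 and keeping exon 1 and intron 1. Expect faithful staining in heterozygous embryos and the phenotype in homozygotes. The major adult organs show no staining.
2. For an existing line, predict staining from that exact allele's breakpoints and staining record. A separately built near-complete Hotair replacement is at risk, but may work.
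3. Pilot any unvalidated reporter. Stain heterozygotes beside wild-type littermates and a proven lacZ line, and check endogenous RNA at the same stage (around embryonic day 12.5 for Hotair). Matching patterns validate the reporter at that stage. Absent or misplaced staining, with RNA present and controls working, points to the allele.
4. If an exon 1 reporter fails at another gene, try an exon 2 start first. The retained RNA might keep some function, so if you also need a sure null, keep the fuller deletion and compare phenotypes.

## How far this reaches

Don't assume that the failure or its remedy carries over to other genes, breakpoints or cassettes. Replacements from exon 1 give specific embryonic staining at many other mouse lncRNA genes, and one already validated in your tissue and stage needs no redesign. For phenotyping alone, the near-complete Hotair deletion works.

## The decision

Judge knockout and reporter separately. Choose the exon 2 allele to map embryonic Hotair expression, and elsewhere rely on staining once that exact allele's pattern matches the endogenous RNA.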